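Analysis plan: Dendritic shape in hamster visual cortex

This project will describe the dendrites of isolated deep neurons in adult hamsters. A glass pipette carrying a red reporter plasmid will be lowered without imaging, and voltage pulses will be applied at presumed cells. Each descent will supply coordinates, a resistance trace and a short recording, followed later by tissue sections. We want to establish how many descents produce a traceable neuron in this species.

A fluorescent neuron arises only when the tip meets a cell, pulses open its membrane, and the cell survives to express the DNA. Electrical records report the first event alone. Ordinary extracellular saline can give convincing contacts without any labelling, which we might wrongly attribute to the species.

All pipettes will therefore hold filtered internal solution containing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm, with dye and 150 ng/µl plasmid.

A contact will be defined as a progressive resistance increase of 8–10%, at which point movement and pressure will cease. It will qualify if it spikes within two minutes or responds to single 10–200 nA pulses lasting 2–5 ms. Qualifying cells will receive a one-second, 50 Hz train of 1 ms pulses near −12 V.

After five days, we will divide traceable neurons by all descents, including abandoned ones. Support for this solution is narrow and comes from mice, so we will review three hamsters before continuing.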